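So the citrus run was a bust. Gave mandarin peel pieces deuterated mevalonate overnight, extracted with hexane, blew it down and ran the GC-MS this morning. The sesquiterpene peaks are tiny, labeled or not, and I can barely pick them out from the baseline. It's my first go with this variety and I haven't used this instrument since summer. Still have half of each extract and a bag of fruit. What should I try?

My first suspect is the blow-down, since sesquiterpene hydrocarbons evaporate readily as an extract nears dryness. If your saved halves haven't been concentrated, inject one as it is. If they have, extract some fresh peel and inject that directly. With the unlabeled peaks tiny too, solve detection before changing the feeding.

In the same sequence, run a caryophyllene or valencene standard at about 10 µg/mL, plus an aliquot that has been blown down your usual way and restored to its starting volume. An alkane mix will do if you have neither. A weak untreated standard points to the instrument, and a loss only after evaporation points to the blow-down. If both look good and fresh peel gives huge limonene but little else, it's probably the variety, as many mandarins are low in sesquiterpenes.

For evaporation losses, extract about 1 g of finely ground flavedo in 2 mL of hexane with an internal standard such as pentadecane, dry it over sodium sulfate and skip concentrating. If you must concentrate, use gentle nitrogen without heat and stop at 100 to 200 µL.

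On the instrument, check first for a high split ratio left in the method. Try 1 µL splitless with the inlet at 250 °C, and check the tune, air and water readings, syringe, septum and liner. Once you've seen the limonene, delay acquisition until it has passed to spare the detector.

If the fruit is simply poor in these compounds, use SIM at m/z 204, 161 and 93, adding the shifted ions for your label, or try headspace SPME. Ripe Valencia orange makes a good positive control and fallback because it is rich in valencene.

Hold off on using more mevalonate until unfed peel gives clear peaks. When you repeat it, look slightly ahead of each unlabeled peak, because deuterated versions usually elute a little earlier.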